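In mice reared on standard vitamin A-rich chow, deleting the retinoic acid receptor RARγ from endothelium with tamoxifen only moderately reduces brain vessel staining for its target Stra6, compared with control littermates, even about five to seven weeks later. When mice are instead reared without vitamin A and refed for one week after deletion, the loss is almost complete. Deleting on chow and reading the remaining signal as receptor independence would miss that most of this early induction requires RARγ.

The likely explanation for the staining on chow is Stra6 left over from before deletion, but this is unproven. Another receptor could maintain or slowly induce Stra6, which one week of refeeding would miss.

To test whether induction needs the receptor, delete it before supplying the ligand.

1. Feed pregnant dams 0 IU/kg vitamin A from embryonic day 14, and wean the pups onto the same diet. This schedule requires new pregnancies and deprivation during development, and a later start is unproven. Merely dropping to 2,400 IU/kg leaves Stra6 strongly expressed, even when begun before birth.
2. At 4 weeks of age, give knockouts and Cre-negative littermates 2 mg tamoxifen intraperitoneally daily for three days.
3. Switch to 14,000 IU/kg at 5 weeks and collect at 6 weeks. One week restores Stra6 in wild-type mice to about the level of continuously supplemented animals. Keep some mice of both genotypes depleted as baselines.
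4. Compare induction, meaning refed minus depleted signal, between genotypes. One workable readout is the percentage of CD31-positive vessel length that stains for Stra6. The genotypes differ mainly in strong staining, with no clear difference in weak staining.
5. Before attributing remaining signal to another receptor, check spare sections by combining Stra6 staining with in situ hybridisation for the deleted RARγ exon. Include Cre-negative sections to confirm that the probe reliably labels Stra6-positive vessels. If the Stra6-positive cells in knockouts retain the exon, improve deletion. If they lack it, report the signal as remaining after deletion, without assigning a cause.

This pattern holds in vessels of two brain regions, the rostral medial accumbens shell and the posterior ventral cochlear nucleus. Withholding vitamin A does not lower Stra6 in meningeal fibroblasts or choroid plexus epithelium. For other tissues, receptors or ligands, the benefit is unproven, so first confirm that diet lowers and restores your target. If it does, deplete, delete and refeed, and limit your conclusion to induction within the refeeding period rather than maintenance of established expression.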